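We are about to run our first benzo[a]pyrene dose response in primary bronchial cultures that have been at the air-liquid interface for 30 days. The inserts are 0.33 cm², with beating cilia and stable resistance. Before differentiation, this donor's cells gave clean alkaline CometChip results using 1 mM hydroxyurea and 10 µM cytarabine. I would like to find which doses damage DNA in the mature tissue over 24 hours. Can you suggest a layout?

Plan around a quarter of your previous inhibitor concentrations: 0.25 mM hydroxyurea and 2.5 µM cytarabine, present basally throughout exposure. After differentiation, the full amounts raise control damage and leave less room for a response.

The lower pair comes from one laboratory's experience, so verify it first. Make twofold dilutions of your old mixture down to one eighth, and include an inhibitor-free condition. Wash off mucus, then test each against vehicle and 25 µL of apical 30 µM benzo[a]pyrene in buffered saline containing 0.5% DMSO. That delivers 0.57 µg/cm², roughly where damage becomes detectable.

Scrape, digest for 10 minutes at 37°C in 0.025% trypsin with 0.75 mg/mL collagenase, add trypsin inhibitor and promptly load 40 µm microwells. Pick a nontoxic pair that shows the response with controls around 20% median tail DNA, and no higher than 30%.

Then cover 0.04–1.14 µg/cm² with and without that pair, giving each arm its own vehicle. Monitor resistance and apical lactate dehydrogenase, especially at the highest dose.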